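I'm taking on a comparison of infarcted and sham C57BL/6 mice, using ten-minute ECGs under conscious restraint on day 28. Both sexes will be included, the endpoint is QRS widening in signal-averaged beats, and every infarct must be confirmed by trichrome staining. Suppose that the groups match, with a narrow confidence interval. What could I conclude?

Failed ligation is the obvious worry, but histology will exclude it. A null in restrained animals does make me think of a readout stuck at its limit, which would hide a real effect. For that, the baseline must lie near the boundary towards which disease pushes it.

Heart rate variability can meet that condition. In restrained C57BL/6 it starts low, probably from sympathetic predominance, and scarcely falls after infarction. C57BL/6 × 129 F1 hybrids can start three to four times higher and fall 60–80%, although about half die. Labs get mixed results, so for that endpoint I'd check baselines before choosing a strain.

But I'm measuring conduction time, and looking for an increase. A regular rhythm doesn't prevent a QRS complex from widening. I'll keep C57BL/6 and report no appreciable widening at day 28, within the interval's bounds.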